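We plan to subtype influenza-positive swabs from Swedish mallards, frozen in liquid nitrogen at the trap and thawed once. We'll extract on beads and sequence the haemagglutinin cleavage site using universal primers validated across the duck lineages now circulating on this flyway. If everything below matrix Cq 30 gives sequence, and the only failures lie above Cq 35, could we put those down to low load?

Spoilage in transit is the usual fear, but immediate freezing and a single thaw make that unlikely.

Relying on one pair for many variants can also produce blanks, since anything lacking the expected recognition sites looks absent. That needs targets that the primers fit badly. It is probably why bird-validated pairs can fail on most European pig swabs, including strong ones.

Your samples, though, come from the very host and lineages on which the pair was validated. Success in every strong swab, with losses only near the detection limit, is what ordinary template shortage produces.

Low load would therefore be the sensible reading. Carry on with the universal primers, and report the weak samples as influenza A positive, subtype undetermined.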